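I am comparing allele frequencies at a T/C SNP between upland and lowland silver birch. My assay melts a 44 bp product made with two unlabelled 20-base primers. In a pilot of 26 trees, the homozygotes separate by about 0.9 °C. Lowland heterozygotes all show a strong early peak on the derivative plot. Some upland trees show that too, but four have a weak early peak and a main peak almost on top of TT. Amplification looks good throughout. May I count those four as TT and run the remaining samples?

The telling detail is that your early peak comes in two sizes. One SNP should produce one heterozygote shape, and with primers covering 40 of your 44 bases, any second variant probably lies under one of them.

If some upland C chromosomes mismatch a primer, they may enter amplification late and stay underrepresented. This can happen even at the 5' end, where extension still works. The T copy keeps the reaction looking healthy while drawing the curve toward TT. The early peak comes from heteroduplexes, whose theoretical share is 2p(1-p), where p is the fraction of T product. That gives 50% at balance and 32% at 80:20. Counting such trees as TT would bias the very comparison you want to make.

Start by aligning available birch sequences from both elevations and checking all 20 positions of each primer. Reserve some alternative SNPs. Confirm that the pilot covers your sampling range, then review both normalised and derivative plots, flagging everything outside the three expected shapes. Repeat the flagged trees to exclude loading mistakes, and leave persistent oddities unscored.

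Next comes the decisive test. With primers outside the assay, amplify and sequence about 500 bp centred on the SNP from a weak-peak tree, a strong-peak heterozygote and a homozygote. Compare both binding sites with your oligos. Do not sequence the 44 bp product, whose ends are just those oligos.

Retire the assay if either site varies. Should the locus be indispensable, genotype it by sequencing, or reposition the primer and repeat the pilot. Finally, run replicates of any retained assay and sequence members of each cluster, including apparent homozygotes, where complete dropout would hide. Recheck whenever you add a population.

The 5' effect has only slight evidence behind it, and the unequal amplification is inferred, so treat this explanation as provisional until you have the reads.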